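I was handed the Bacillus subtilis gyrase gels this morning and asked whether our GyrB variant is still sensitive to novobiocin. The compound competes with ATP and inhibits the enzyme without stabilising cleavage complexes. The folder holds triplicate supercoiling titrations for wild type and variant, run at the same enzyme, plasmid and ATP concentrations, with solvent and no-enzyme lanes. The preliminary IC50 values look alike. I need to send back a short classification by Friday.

Can I answer this from IC50 values? They would be insufficient for a poison such as a fluoroquinolone. There, a variant can keep its IC50, and even reach half-maximal cleavage at a lower concentration, while the amount of trapped, broken DNA collapses. I would then have to compare baseline-subtracted cleavage plateaus before writing "sensitive".

Novobiocin, however, is a purely catalytic inhibitor. There is no drug-induced cleavage plateau to lose, and inhibition of supercoiling is the very effect I am being asked about. The ordinary IC50 comparison is right, and I have the data for it.

First, I will check the solvent lanes to confirm that both preparations are comparably active and that the reactions had not run to completion, which could hide partial inhibition. ATP concentration affects the IC50 of a competitive inhibitor, but it was already matched.

Second, I will quantify the supercoiled band in every lane, subtract the no-enzyme background, and express activity as a percentage of that enzyme's solvent control.

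Third, I will fit each replicate to activity = bottom + (top − bottom) / (1 + (c/IC50)^h), where c is novobiocin concentration and h is the Hill slope. I will check that the concentrations cover both ends of the curve and that inhibition approaches completion.

Fourth, I will calculate IC50(variant)/IC50(wild type), with a confidence interval from the replicate log IC50 values. A ratio near one with a narrow interval means that sensitivity is retained. A clearly raised ratio supports biochemical resistance, and a wide interval calls for more replicates.

If the fits agree with the preliminary values, I will report that the purified variant is as sensitive to novobiocin as wild type under these conditions, giving the ATP concentration alongside. I have no reason to request cleavage assays.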